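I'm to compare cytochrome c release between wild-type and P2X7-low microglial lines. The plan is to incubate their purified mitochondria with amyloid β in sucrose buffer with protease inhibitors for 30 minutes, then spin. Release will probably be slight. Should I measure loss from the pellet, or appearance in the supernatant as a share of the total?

Reading inflow from a receiving pool is risky if that pool also drains. Macrophage counts in an inflamed mouse abdomen can hide poor migration, possibly because entry and exit slow together. Intact amyloid-treated microglia likewise appear to export cytochrome c in microvesicles, depending on P2X7, so their cytosol can rank lines backwards. With cells, I'd need mitochondrial loss and vesicle blots.

But that export requires a cell to shed from, and these are purified organelles. Whatever is released stays in my tube. I'll take the supernatant, since a small gain over low background is easier to measure than a small loss from a large signal, and compare its share with each line's untreated control.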